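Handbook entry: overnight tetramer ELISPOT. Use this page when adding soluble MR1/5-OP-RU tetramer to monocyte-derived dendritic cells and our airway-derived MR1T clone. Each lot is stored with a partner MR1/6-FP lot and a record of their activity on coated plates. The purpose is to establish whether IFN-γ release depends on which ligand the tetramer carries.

1. Run both lots with dendritic cells at identical doses, starting near 0.01 pM, because 6-FP that is negative on coated plates can stimulate in coculture at high concentrations.
2. Include both cell types without tetramer, since this gives the true background.
3. Graph 6-FP separately and inspect its upper end, because assuming flatness exaggerates specificity.
4. Work where 5-OP-RU responds below saturation and 6-FP matches background, so the signal reflects the ligand.
5. Recheck with each new clone, as the unexplained rise is known from only one.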